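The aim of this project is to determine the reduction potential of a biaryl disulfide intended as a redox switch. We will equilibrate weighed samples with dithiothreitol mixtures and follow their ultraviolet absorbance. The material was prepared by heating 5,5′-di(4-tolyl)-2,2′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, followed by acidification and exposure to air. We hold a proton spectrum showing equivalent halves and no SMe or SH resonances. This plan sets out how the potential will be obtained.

We will establish the sulfur count before any titration. The preparation can expel one sulfur and yield mainly a dibenzothiophene, which shares the spectral features noted so far. It has no sulfur–sulfur bond, so its failure to respond could be misreported as a very negative disulfide potential.

1. We will inspect the existing spectrum for the weakly coupled protons ortho to the central bond. Strong deshielding relative to similarly substituted twisted biaryls will be treated as an early sign of ring closure.

2. We will obtain an accurate mass by soft ionization. Neutral values of 398.116, 396.101 and 364.129 correspond to the dithiol, disulfide and dibenzothiophene, respectively. Sulfur analysis will follow if fragmentation is plausible. The closure has little precedent, so the assignment will rest on these measurements.

3. If only one sulfur remains, we will report no potential. We will try briefer or cooler demethylations and check each batch by mass.

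4. Material that retains two sulfurs and reduces reversibly to the dithiol will be titrated, and its reduced fraction will be fitted to the Nernst equation.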